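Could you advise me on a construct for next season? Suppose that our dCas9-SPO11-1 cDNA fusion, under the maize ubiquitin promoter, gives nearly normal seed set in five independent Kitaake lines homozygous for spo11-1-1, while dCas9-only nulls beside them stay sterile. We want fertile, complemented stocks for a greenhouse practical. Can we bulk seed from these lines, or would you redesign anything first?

Keep your construct. The usual reason to choose genomic SPO11-1 is that, in Kitaake under this promoter, the genomic fusion rescues sterility and the cDNA fusion fails. Results vary between labs, however, so rescue needs checking in your own plants. Five independent fertile null lines beside sterile controls are exactly that check.

Fertility wouldn't prove that the intact fusion is active or stimulates crossovers, but your practical needs neither claim. Confirm the genotypes as usual, bag the panicles and bulk seed from the cDNA lines.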